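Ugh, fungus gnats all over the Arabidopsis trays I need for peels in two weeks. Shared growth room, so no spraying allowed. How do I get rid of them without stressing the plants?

Water with Bti (Bacillus thuringiensis israelensis, sold as Gnatrol or Mosquito Bits) and put yellow sticky cards at soil level today. Bti kills the larvae, which do the root damage, without harming the plants, and the cards catch adults. Drench at the label rate, wetting the top layer where the larvae live, and repeat every five to seven days for three rounds. Clear it with the room manager and ask the neighbors to treat too, or the gnats will keep returning.

Between drenches, empty standing water, remove dead leaves and let the surface dry. Don't let the whole pot dry out, since drought raises ABA and will affect your stomata. If Bti isn't available, Steinernema feltiae nematodes watered into moist soil work well. Skip neem and peroxide drenches on plants meant for physiology.

To track progress, leave raw potato slices on the soil for two days and count the larvae underneath. Expect some adults for two or three weeks, as Bti doesn't kill pupae. Established rosettes usually cope fine, so just avoid peeling any that are wilted or stunted, and sow a covered backup tray now.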